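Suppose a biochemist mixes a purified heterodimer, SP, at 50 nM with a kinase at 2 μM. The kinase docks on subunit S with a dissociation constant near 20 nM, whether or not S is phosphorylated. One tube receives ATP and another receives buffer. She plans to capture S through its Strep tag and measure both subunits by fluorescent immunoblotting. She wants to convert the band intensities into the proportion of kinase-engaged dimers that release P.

The conversion follows from counting what reaches the beads.

1. Let the beads recover N molecules of S, each initially paired with P. Without ATP, the band intensities are aN for S and bN for P, where a and b are detection factors. The P/S ratio is R₀ = b/a.

2. Let f be the fraction of dimers engaged by kinase, and d the proportion of those that release P when ATP is present. The number retaining P is N(1 − fd), so the new ratio is R₁ = (b/a)(1 − fd).

3. Dividing cancels the detection factors and gives R₁/R₀ = 1 − fd. Hence d = (1 − R₁/R₀)/f.

4. The observable drop can be no larger than f. In a cell where a kinase engages under 1% of a complex and altered complexes do not build up, that drop is smaller than blotting error. Such a case calls for capturing the kinase and examining the subunits that accompany it.

5. Evaluate f for this mixture. The kinase is in fortyfold excess, so its free concentration is close to its total. Then f ≈ [kinase]/([kinase] + Kd) = 2000/(2000 + 20), or about 0.99.

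6. With essentially every dimer engaged, the expression reduces to d ≈ 1 − R₁/R₀. Release from a third of the dimers would lower the ratio by about a third.

Her plan to capture S is thus sound. She should incubate both tubes for the same time, add equal amounts of resin, wash them identically, and measure S and P on one blot within its linear range. A sample of P without tagged S will reveal any sticking to the resin. After subtracting background, she can apply the formula in step 6 to independent reactions. A further tube containing ATP and a kinase inhibitor will show whether any release depends on phosphorylation.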